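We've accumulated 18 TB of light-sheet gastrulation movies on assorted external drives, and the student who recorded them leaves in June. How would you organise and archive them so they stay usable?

I'd put everything on institutional storage with a second, independent copy, and have the student document it now, because their knowledge is the one thing you can't recover after June. Ask IT this week for about 30 to 40 TB, allowing for converted and processed files, plus a tape or cold cloud copy elsewhere. If they can't help, a NAS with two-disk redundancy works, though it still needs an off-site backup.

Start with a spreadsheet containing one row per movie: a unique ID, date, genotype, labels, stage, temperature, voxel size, frame interval, views, source drive, quality and any associated figure. Have the student mark each as essential, usable or failed. Give each ID a folder with raw data, processed data and a short README, keeping the original filenames, since multi-file formats often depend on them.

Copy the drives before tidying anything, starting with the oldest and any holding the only copy. Use rclone or rsync, verify with checksums, store those alongside the data and make the raw folders read-only. Expect roughly two days of transfer at 100 MB per second, and longer with many small files. Label the old drives and shelve them as spares.

Keep the native raw files, and convert the movies people will reuse to OME-Zarr with lossless compression, so they can be browsed without loading everything. BigDataViewer HDF5 is a good alternative if you work in BigStitcher or your storage limits file counts. Save bead calibrations, registration files, tracks, code and software versions too. A small maximum-projection movie of each dataset will save hours of searching later.

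Aim to finish by April, then have someone else find a movie, restore it from backup and reproduce one result without help, while the student is still there to fill the gaps. Finally, name a new custodian, make sure nothing depends on the student's account, and deposit the datasets behind papers in the BioImage Archive.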